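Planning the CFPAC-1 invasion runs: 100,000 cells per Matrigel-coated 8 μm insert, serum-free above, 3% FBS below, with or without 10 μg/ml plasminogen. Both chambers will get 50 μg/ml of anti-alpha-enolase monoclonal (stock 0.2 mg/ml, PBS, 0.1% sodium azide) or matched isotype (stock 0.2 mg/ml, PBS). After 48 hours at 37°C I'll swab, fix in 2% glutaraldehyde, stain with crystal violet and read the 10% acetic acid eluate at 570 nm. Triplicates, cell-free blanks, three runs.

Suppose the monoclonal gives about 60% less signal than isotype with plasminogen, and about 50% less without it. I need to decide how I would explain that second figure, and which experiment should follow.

Let's start with what actually goes into the wells. Getting 50 μg/ml from a 0.2 mg/ml stock is only a fourfold dilution, so both arms are one quarter PBS. That part is matched, but the monoclonal also brings 0.025% sodium azide, about 3.8 mM, and the isotype brings none. Because we dose both chambers, it has nowhere to diffuse away.

Is that enough to matter? Azide inhibits cytochrome c oxidase, and a few millimolar is a concentration used deliberately to suppress respiration. Glycolysis may keep many cells alive, but over 48 hours in little or no serum we should expect less movement, less growth and possibly cell loss. Crystal violet reads all of these as reduced invasion, and cell-free blanks correct none of them. Azide could plausibly account for the whole 50%.

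We might instead argue that the FBS supplies some plasminogen, so the antibody still has something to block. That is possible, but 3% serum supplies roughly a few μg/ml at most, together with plasmin inhibitors, and we cannot credit it while the azide is unmatched. The 60% figure is compromised too. If the effects multiply, retaining 0.4 of the signal against 0.5 leaves only about 20% additional inhibition associated with added plasminogen, and even that is tentative in poisoned cells.

So we would explain the second figure as most likely azide toxicity, and we would not yet pursue a plasminogen-independent role for enolase. Next we desalt or dialyse both antibodies into the same azide-free buffer, recheck their concentrations and repeat, with and without plasminogen. We include isotype plus 0.025% azide, and measure viable cell number in parallel at 48 hours. We expect the spiked isotype to reproduce much of the drop, and the cleaned monoclonal to lose most of its effect without plasminogen. Only inhibition that survives the cleanup deserves a mechanistic follow-up.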